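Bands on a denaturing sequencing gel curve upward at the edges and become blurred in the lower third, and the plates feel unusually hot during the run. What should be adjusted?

Turn the power down first, because the gel is most likely overheating. The center runs hotter and faster than the edges, producing the smile, and excess heat broadens the bands. Run at constant power and aim for a plate temperature of 45 to 50 °C, checked with a stick-on thermometer. Try about 25% less power, with 30 to 40 W being typical for a 20 by 40 cm gel that is 0.4 mm thick.

If the problem persists, check these in order:

- The buffer may be too concentrated or mismatched. Unusually high current at your normal voltage is the giveaway. Make both gel and running buffer to 1x TBE from the same fresh stock.
- Heat may be spreading unevenly. Clamp an aluminum plate against the glass, keep the apparatus out of drafts, and check that the upper reservoir isn't leaking.
- Salty samples can blur short fragments even at the right temperature. Ethanol precipitate, wash with 70% ethanol, and load 2 to 3 µL in formamide dye. A sharp marker beside blurred samples points to this cause.

Prerun for 30 to 45 minutes so you can settle the temperature before committing samples. Flush urea from the wells immediately before loading, and leave the outermost lanes for loading buffer.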